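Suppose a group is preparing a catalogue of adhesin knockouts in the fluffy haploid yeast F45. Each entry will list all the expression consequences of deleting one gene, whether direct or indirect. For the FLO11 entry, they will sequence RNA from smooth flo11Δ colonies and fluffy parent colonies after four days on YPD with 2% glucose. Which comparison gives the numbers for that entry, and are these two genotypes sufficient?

Start with what produces a read count. For any gene, the expected count reflects its transcript's abundance across the colony, multiplied by a factor for library depth. Normalization removes that factor. On a log2 scale, we can then write the parent's value as P = B + H + error, where B is baseline expression and H is the batch effect.

Deleting FLO11 adds a change D, so the mutant's value is M = B + H + D + error. Averaging replicates from the same batch and subtracting gives mean(M) − mean(P) as an estimate of D.

We could split D into S + R, where S is whatever visible smoothness is sufficient to cause and R is the remainder. Trouble arises when someone reports D as though it were S. In F45 the remainder is substantial: cis3Δ colonies are also smooth, yet their expression changes much less. A project seeking S should therefore include cis3Δ and estimate from it.

This catalogue, however, lists direct and indirect consequences alike. Its target is D itself, and the sum is the same however it divides. Whether the remainder reflects signaling feedback or cell packing is unresolved, but either would be a consequence of deleting FLO11 and would belong in the entry.

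The procedure follows from this.

1. Grow two independent flo11Δ isolates beside the parent, so that the batch term cancels and a peculiarity of one isolate can be spotted.
2. Confirm the colony phenotypes on day four and harvest replicate whole colonies.
3. Prepare and sequence the libraries together, then normalize the counts.
4. Estimate each gene's log2 fold change against the parent, with its uncertainty and a correction for multiple testing.
5. Label the result as the overall effect of FLO11 deletion under these conditions.

The group should go ahead with the two genotypes it planned.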